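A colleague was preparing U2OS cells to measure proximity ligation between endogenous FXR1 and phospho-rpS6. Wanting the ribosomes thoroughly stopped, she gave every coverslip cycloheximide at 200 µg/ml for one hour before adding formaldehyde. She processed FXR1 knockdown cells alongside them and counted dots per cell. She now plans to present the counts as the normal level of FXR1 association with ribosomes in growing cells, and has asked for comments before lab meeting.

These counts may substantially underestimate the normal association. Stopping a ribosome on mRNA does not oblige its regulatory partners to remain. An hour of cycloheximide at this dose can sharply reduce a regulator's signal and induce phosphorylation of eIF2α, which marks initiation arrest. Her pretreatment may therefore have altered the state she wanted to record, and without drug-free cells she cannot tell.

She should repeat the experiment as follows.

1. Change the stabilizing treatment to cycloheximide at 100 µg/ml for 15 minutes at 37 °C, followed by prompt fixation. This is the most important correction.
2. Add a vehicle-only reference. Fixation can capture the association unaided, and mild treatment should give about the same count.
3. Keep the original one-hour treatment as a disruption control, and add a separate puromycin arm to disassemble translating ribosomes. Both should give markedly fewer dots if FXR1 needs active translation to associate.
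4. Blot parallel cultures for phosphorylated and total eIF2α. Probe for FXR1 and phosphorylated and total rpS6 too, so that a change in available epitope is not mistaken for a change in association.
5. Calculate retained signal from dots per cell as (treated − background)/(vehicle − background), with the knockdown supplying background.
6. Accept the mild treatment only if retained signal is close to one and eIF2α phosphorylation matches vehicle. If either check fails, reduce the time or dose, or fix without drug.
7. Run sucrose gradients to confirm that FXR1 sediments with polysomes after mild cycloheximide and moves out of those fractions after puromycin.

Her conclusions should stay modest. The guidance comes from a single RNA-binding protein in HeLa cells, so it suggests a direction for FXR1 without predicting a fold change. The two cycloheximide conditions differ in both dose and duration and cannot separate those effects. Finally, eIF2α phosphorylation warns of a changed cell state, but it has not been shown to cause the loss of dots.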